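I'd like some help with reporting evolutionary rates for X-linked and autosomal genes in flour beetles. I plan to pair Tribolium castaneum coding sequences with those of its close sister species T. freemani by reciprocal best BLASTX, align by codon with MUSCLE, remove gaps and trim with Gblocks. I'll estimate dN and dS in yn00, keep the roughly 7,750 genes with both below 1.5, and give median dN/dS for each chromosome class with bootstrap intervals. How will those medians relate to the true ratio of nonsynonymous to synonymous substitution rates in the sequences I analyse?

Your readout responds to differences between aligned codons, which yn00 converts to rates while allowing for transition bias, codon frequencies and multiple hits. So the question is what else could create or conceal those differences.

Misaligned codons and mispaired paralogs can masquerade as amino acid changes. Between close sister species, however, reciprocal matching and codon alignment should be reliable, and Gblocks removes most doubtful stretches, provided you run it in codon mode. The remaining errors would have to affect a substantial share of genes to move a median appreciably.

Saturation could hide synonymous changes and inflate the ratio. That becomes serious as dS approaches or exceeds one, whereas the typical gene in a close species pair should lie well below that. Your cutoff removes the worst cases, and the dS distribution will confirm where the bulk sits.

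Trimming and filtering do favour conserved sequence, so the medians may be lower than those for the whole genome. But you are asking about the sequences you analyse, and excluding others doesn't bias that estimate. Likewise, selection on synonymous sites would affect what the ratio says about protein selection without making the measured ratio wrong. If the X and autosomes truly had the same ratio, this pipeline should give you nearly equal medians.

I would expect your medians to be close to the true median ratios for the retained sequences, with a wider interval for the smaller X-linked set. Report them as values for alignable orthologs, alongside gene counts and separate median dN and dS, and bootstrap the difference between classes directly.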